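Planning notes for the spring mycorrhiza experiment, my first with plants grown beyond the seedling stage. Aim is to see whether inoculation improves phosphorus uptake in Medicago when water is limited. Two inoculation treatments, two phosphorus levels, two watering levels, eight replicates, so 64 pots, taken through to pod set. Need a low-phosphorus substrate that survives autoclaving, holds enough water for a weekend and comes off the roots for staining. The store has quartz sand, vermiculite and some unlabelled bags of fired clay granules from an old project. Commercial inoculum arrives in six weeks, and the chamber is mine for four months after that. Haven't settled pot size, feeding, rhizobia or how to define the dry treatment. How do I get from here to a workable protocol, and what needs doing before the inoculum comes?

I'll start with 2 litre pots of sand and fired clay, about 70:30 by volume, and use the six weeks for a pilot. The clay holds water and washes off roots well, but can bind or release phosphorus, so the unlabelled bags need testing. Some fired clays can also cause necrotic leaf spots and death before maturity despite good moisture, though Medicago's sensitivity is uncertain. If the bags fail, I'll buy a calcined clay known to carry legumes to maturity or use vermiculite, which clings more to roots.

1. In week one, I'll rinse the materials, autoclave twice a day apart, and check pH, EC and extractable phosphorus. Shaking the clay overnight in phosphate solution will reveal binding. I'll also order compatible rhizobia and confirm that my Medicago pods within four months. An annual such as M. truncatula should.
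2. Alongside that, I'll scarify and germinate seed, then grow pilot plants at 20, 100 and 500 µM phosphate in otherwise identical Long Ashton solution, with about 1 mM nitrogen. Starting at 100 mL twice weekly, I want one clearly limiting level and one nearly sufficient. Every pot gets rhizobia, so nitrogen doesn't cap the response. A few pots of sand and vermiculite will help show whether any leaf spotting comes from the clay.
3. In weeks two to four, I'll weigh pots dry and after drainage to establish capacity, then track Friday to Monday losses. My starting targets are 80% of capacity for watered pots and 40% for dry ones, adjusted to slow growth without lasting wilt. Podding plants will drink much more, so I'll arrange weekend cover.
4. In week five, I'll harvest most of the pilot, choose phosphorus levels and practise KOH clearing and ink and vinegar staining. Five weeks can't clear the clay through to pod set, so I'll grow a few well-fed plants on as an early warning, and use a fallback substrate if I have any doubts at sowing.

For the main run, controls get autoclaved inoculum, and all pots get a microbial filtrate free of the fungus. I need to check that the product contains no fertiliser. I'll arrange eight randomised blocks, with a dozen spare pots to confirm colonisation at four to five weeks before imposing drought. Both watering treatments get equal nutrient doses, with plain water making up the weight.

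At pod set, I'll measure dry mass, colonisation and total phosphorus per plant, since concentration alone can hide greater uptake.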